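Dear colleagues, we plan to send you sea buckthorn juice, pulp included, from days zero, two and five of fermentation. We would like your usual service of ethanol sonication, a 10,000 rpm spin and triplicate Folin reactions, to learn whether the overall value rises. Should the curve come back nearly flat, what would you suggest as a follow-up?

Thank you for the details. Our routine discards a fraction, whereas your question covers everything in the bottle. Anything slow to leave that fraction gets thrown out with it. Cell biologists face this with early rhesus placenta, where ending digestion early leaves most of the desired cells in the waste tissue, possibly because surface material has to come off first.

In your case the waste is the pellet, which probably still holds reactive compounds. The spin can lower readings by a fifth to over a third, and unevenly enough to hide most of a rise. You could wrongly decide that fermentation did little.

We would therefore move clarification to the end, since merely exchanging the spin for a filter also loses signal. Please ask us to reserve unspun extracts. We will resuspend them, complete the reaction, filter through 0.22 μm Nylon 66 and read immediately, with matching standards and blanks. Comparing both orders on days zero and five should show whether a rise was concealed.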